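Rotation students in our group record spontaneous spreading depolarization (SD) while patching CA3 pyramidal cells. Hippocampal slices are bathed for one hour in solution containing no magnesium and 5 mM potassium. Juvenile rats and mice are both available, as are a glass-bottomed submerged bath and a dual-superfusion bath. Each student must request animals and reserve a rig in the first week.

1. Request mice. Submerged rat slices give seizure-like events about three quarters of the time but almost no SD, even when young and superfused on both sides.

2. Reserve the dual-superfusion bath. It should yield SD in roughly 80% of mouse slices, whereas top-only flow yields roughly 20%.

3. If rats are essential, study seizure-like events or trigger SD with focal potassium, because spontaneous rat SD calls for a true interface chamber.

4. Check your yield early, since these estimates come from one laboratory.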